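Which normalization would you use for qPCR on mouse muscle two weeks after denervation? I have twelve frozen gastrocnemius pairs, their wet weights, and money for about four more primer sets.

I'd normalize to the geometric mean of two or three reference genes validated in your own samples, then express each denervated muscle relative to its contralateral partner. Avoid Gapdh and Actb, since denervation alters glycolytic and cytoskeletal expression.

- Spend the four primer sets on candidates from different pathways, such as Tbp, Hprt, Ppia and Rplp0. None is guaranteed stable here, and Rplp0 may rise with ribosome production.
- Pulverize each whole muscle frozen, because gastrocnemius fiber types vary by region. Extract a weighed 20 to 30 mg and record the RNA yield.
- DNase-treat and reverse transcribe equal amounts, say 500 ng, in one batch. Keep pairs on the same plate and check for primer efficiencies of 90 to 110%.
- Compare raw Cq values within pairs, keeping genes with an average shift below about half a cycle. NormFinder helps, whereas geNorm alone can favor genes that drift together.

If all four shift, normalize to fluorometrically measured RNA input and say so. Run the paired statistics on delta Cq values, or on Cq for input normalization.

Your wet weights provide a useful second view. Atrophy usually raises RNA per milligram, so multiply expression per microgram of RNA by yield per milligram and muscle weight to estimate transcript per whole muscle. That shows whether an increase is real accumulation or just enrichment in a smaller muscle.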